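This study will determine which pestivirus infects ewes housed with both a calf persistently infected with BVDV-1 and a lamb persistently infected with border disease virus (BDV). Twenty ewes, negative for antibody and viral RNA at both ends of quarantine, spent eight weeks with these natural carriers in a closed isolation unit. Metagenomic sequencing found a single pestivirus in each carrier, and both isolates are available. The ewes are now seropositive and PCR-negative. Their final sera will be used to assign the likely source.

Sera will be typed by conventional neutralization against the two carrier isolates.

In field sheep with unknown exposure, an apparent BDV result can conceal an ovine pestivirus related to classical swine fever virus (CSFV). Such sera may react weakly with genotype 1 CSFV, so genotype 2 strains are needed to reveal them. These ewes, however, entered a closed unit uninfected, and the only pestiviruses inside have been identified by sequence. Both possible infecting viruses are therefore already in the panel, and no CSFV strains will be added.

Each serum will be titrated to endpoint against both isolates in the same run, with control sera and virus back-titrations. We will divide the higher reciprocal titer by the lower. A ratio of at least four will assign the ewe to the virus giving the higher titer. Smaller ratios will be recorded as indeterminate, since they could reflect either cross-reaction or infection with both. We will report the proportion in each category with exact binomial confidence intervals, and a BDV assignment will be accepted as it stands.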